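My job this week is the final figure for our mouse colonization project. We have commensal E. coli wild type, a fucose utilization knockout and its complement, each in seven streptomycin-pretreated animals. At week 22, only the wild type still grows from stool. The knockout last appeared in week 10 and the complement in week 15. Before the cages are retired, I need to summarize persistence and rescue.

I cannot label either strain lost, because stool only tells me about shedding. Both could remain inside, even at tens of times my stool detection limit, and the complement might equal the wild type there.

I will collect final stools and necropsy all twenty-one mice, negatives included. I will keep proximal small intestine, ileum, cecum and colon contents apart, then weigh, homogenize, dilute and plate them selectively. My figure will judge persistence and rescue by CFU/g and positive animals per segment. Precedent is sparse, so I will verify any colonies that contradict the stool.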